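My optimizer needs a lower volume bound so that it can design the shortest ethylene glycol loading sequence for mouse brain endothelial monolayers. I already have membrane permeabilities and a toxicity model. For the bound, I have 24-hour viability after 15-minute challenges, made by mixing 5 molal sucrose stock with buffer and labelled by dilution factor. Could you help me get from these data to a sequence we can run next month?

What stands out is that every challenge used sucrose. Attached endothelial cells can suffer more in sucrose than in NaCl at the same nominal osmolality, so the optimizer could inherit a solute effect disguised as a volume bound. This rests on limited evidence, and other labs' experience varies. Measure it in your line first.

1. Plan parallel sucrose and NaCl series at every 500 mOsm/kg from 500 to 4000, both in isotonic HEPES saline with calcium and magnesium. This is the essential change. Keep the sugar, since salt alone might be too permissive.

2. Recalculate the recipes by water mass. Molality m adds approximately m(1 + 0.095m) Osm/kg for sucrose. For NaCl, it adds 1.85m, rising to 2.0m in strong solutions.

3. Replace your dilution labels, because a litre of that stock contains only about half a kilogram of water. Estimate each mixture as (V₁w₁M₁ + V₂w₂M₂)/(V₁w₁ + V₂w₂), with V for volume, M for osmolality, and w for density times water mass fraction. This neglects nonideality, so follow it with osmometry.

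4. Take a resazurin baseline, challenge both sets together for 15 minutes, return them to isotonic buffer, and reread after 24 hours of culture. Yield is each well's final-to-baseline ratio over that of identically washed isotonic controls.

5. For each solute, fit the constants A, B and C in Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is osmolality above isotonic.

6. Overlay the fits. Matching curves point to shrinkage. If they part, verify the solutions and look for bare patches, without assuming a mechanism.

7. Pick an osmolality short of the earlier decline, and divide isotonic osmolality by it. If you picked 1200 with an isotonic value of 300, you would enter 0.25 as the bound on relative osmotically active volume.

Test the optimized sequence on monolayers from loading through washout. Washout also needs a swelling bound, which you must measure separately.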